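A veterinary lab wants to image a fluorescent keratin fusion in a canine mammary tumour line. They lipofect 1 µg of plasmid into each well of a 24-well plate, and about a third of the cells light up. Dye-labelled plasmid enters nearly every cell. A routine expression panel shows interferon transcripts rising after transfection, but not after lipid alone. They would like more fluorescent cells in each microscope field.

A cell scores positive only if it receives plasmid and then expresses it. At DNA dose d, we can therefore write:

Positive fraction = U(d) × E(d).

Here U is the chance of uptake, and E is the chance of expression after uptake. U is already near one, so extra DNA can barely improve it. However, these cells react to foreign DNA, and their defences may suppress expression. If E falls with dose while U stays flat, removing DNA raises the product until delivery becomes limiting. That point can lie tenfold below a standard dose.

To locate it, transfect triplicates with 1, 0.5, 0.25, 0.1 and 0.05 µg, **all with the present lipid volume**. Cutting lipid too could sacrifice delivery. Leave out carrier, since it restores the foreign DNA load and might erase the gain. Record percent positive, brightness and viable count at 24 and 48 hours, then adopt the lowest dose on the plateau that remains bright enough to image.

This model is unproven, since a higher lipid-to-DNA ratio may also make better complexes. Its support comes from one human line, so let the canine titration decide.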